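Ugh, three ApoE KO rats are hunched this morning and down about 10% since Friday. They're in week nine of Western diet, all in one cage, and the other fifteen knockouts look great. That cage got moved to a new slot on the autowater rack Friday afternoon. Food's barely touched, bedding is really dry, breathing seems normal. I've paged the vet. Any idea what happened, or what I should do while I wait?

My strong bet is that they've had no water since Friday's move. Dry bedding means little urine, and thirsty rats stop eating. The cage probably isn't fully docked, or that slot's valve is stuck, air-locked or disconnected.

1. Give them a water bottle now, check that it flows, and put it within easy reach. Add water gel and a little moistened diet on the floor. Eager drinking all but confirms the cause.

2. Check how the cage is seated, then press the valve stem and compare the flow with a working slot. Good flow doesn't clear it if the rats couldn't reach it. Leave the bottle on and mark the slot out of use.

3. Update the vet with "possibly no water since Friday, 10% weight loss" so they come promptly. Call the backup vet immediately if any rat is cold, very weak or unable to drink, and don't syringe water into its mouth, as it could aspirate.

4. Record each rat's weight, skin tenting, alertness and whether the eyes are sunken, and check against your humane endpoints. Offer gentle warmth under half the cage if they feel cool.

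5. Warm some sterile saline or lactated Ringer's. The vet will probably want around 10 to 20 mL/kg subcutaneously to start, so have it ready for their go-ahead.

6. Test the other valves, especially on any cages moved Friday.

If it's simple dehydration, they should look brighter within hours and regain much of the weight in one to two days. If water was accessible, they won't drink, or they aren't improving by this afternoon, the vet should look for illness or kidney injury with an exam and blood chemistry. In that case, replace their food and save the old pellets in case they spoiled.

Once they're stable, report the incident through your facility's welfare process and flag these three in the study records. Postpone study bleeds until they've recovered, since dehydration and fasting will distort their lipids.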